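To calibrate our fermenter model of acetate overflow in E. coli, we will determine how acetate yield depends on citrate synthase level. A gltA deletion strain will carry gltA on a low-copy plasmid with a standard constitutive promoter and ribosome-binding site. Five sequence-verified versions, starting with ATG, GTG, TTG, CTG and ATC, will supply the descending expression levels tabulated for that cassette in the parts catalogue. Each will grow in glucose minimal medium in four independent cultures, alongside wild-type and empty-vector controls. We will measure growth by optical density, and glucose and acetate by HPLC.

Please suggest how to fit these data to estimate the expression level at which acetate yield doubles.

The fit depends on knowing how much citrate synthase each strain contains, and nothing in the design measures that. The catalogue values presumably come from a reporter. Initiation also depends on how the early coding sequence folds with the ribosome-binding site, so gltA may give different spacing between variants. Sequence verification cannot establish those levels or place them relative to wild type. By comparison, copy-number variation is a small concern with a shared low-copy backbone, and four cultures with HPLC should readily resolve a twofold change in yield.

There also have to be growing strains on both sides of the doubling point. ATG, GTG and TTG usually give expression within severalfold of one another, whereas CTG and ATC are likely to fall to around a percent or less. Without citrate synthase, E. coli cannot make glutamate on glucose minimal medium, so the empty-vector control should not grow, and the two weakest variants may barely do so. The risk, substantial but dependent on promoter strength, is three strains with nearly normal yield and two with no usable yield. A curve across that gap would return a threshold determined mostly by the chosen equation. Adding glutamate would restore growth but alter the metabolism being modelled.

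I would first grow the five constructs and wild type once in the intended medium, measuring acetate yield and citrate synthase activity in extracts. If the growing strains do not bracket twice the wild-type yield, add promoter or ribosome-binding-site variants to fill the gap before replicating. Then calculate each culture's yield as the slope of acetate formed against glucose consumed during exponential growth, excluding non-growers. Fit a simple monotonic curve against log measured activity, and bootstrap cultures for an interval on the crossing. If yield never doubles before growth fails, report that without extrapolating.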